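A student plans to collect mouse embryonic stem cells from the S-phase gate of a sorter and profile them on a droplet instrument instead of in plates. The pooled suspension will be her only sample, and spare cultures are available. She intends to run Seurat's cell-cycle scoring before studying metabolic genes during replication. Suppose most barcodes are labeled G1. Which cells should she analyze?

**Do the labels show that her sort failed?**

They do not. When CBMS1 mouse embryonic stem cells in 2i/LIF are verified as S-phase by DNA and scored alone, Seurat calls most of them G1. Its few S and G2/M calls mark early and late S. G1 simply means that both scores were negative, so filtering would discard replicating cells.

**How can she check her own system?**

The effect may or may not extend to her droplet platform. She should sort a spare culture identically, record each cell's DNA content, and apply her usual scoring. Frequent G1 calls among clearly mid-S cells mean she is affected. The first thing to try then is assigning phase from recorded DNA, which requires a collection that keeps each cell's reading.

**What if she also wants an order within S?**

One workable way is to sequence DNA and RNA from the same cells, derive markers against the fraction of the genome replicated, and validate them in independent data from that cell type. For her present question, she should trust the DNA gate and retain the G1-labeled barcodes.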